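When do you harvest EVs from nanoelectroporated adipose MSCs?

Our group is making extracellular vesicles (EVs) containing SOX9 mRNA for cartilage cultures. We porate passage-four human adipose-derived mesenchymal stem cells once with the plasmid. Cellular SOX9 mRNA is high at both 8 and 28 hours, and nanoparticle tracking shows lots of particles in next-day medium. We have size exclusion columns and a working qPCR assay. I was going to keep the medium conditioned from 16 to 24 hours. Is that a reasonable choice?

That window probably misses your best vesicles. It seems natural to allow extra hours for packaging, but in these cells EV mRNA can rise by 4 hours and top out near 8, just when cellular mRNA does. It then falls quickly even though the cells keep expressing.

Your particle counts can mislead you too. Release is greatest near 12 hours and stays raised until roughly 20, even after poration without plasmid. Neither of your observations shows that SOX9 is still being loaded.

You can settle the schedule with one replicated time course.

1. Set up SOX9-porated cells, buffer-porated cells and untreated cells.
2. Harvest and replenish the medium at 4, 8, 12, 16, 20, 24, 28 and 32 hours. Keep the very first collection.
3. Run each over your columns and retain the small EVs, where most full-length transcript is expected.
4. Count the particles in each interval (N). DNase-treat the RNA and quantify copies (M) against synthetic SOX9 mRNA. M/N gives that interval's loading.
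5. Include reactions without reverse transcriptase, so that you can tell a real early peak from plasmid carryover.
6. Add up the intervals from time zero. ΣM is your yield, and ΣM/ΣN is the loading of the pool. Finish where another interval would bring many particles and hardly any copies.
7. Check that pool for full-length SOX9 mRNA and for protein production in recipient cells.

Until you have those curves, use 0–16 hours, which spans both peaks. Try ending at 8–12 hours if you would trade some yield for higher loading.

Treat the hours as approximate, since support comes from one device and transcripts around 1.5 kb, and sampling every 4 hours could hide a short lag. The decline may reflect recovery from the mTORC1 suppression and autophagy that poration triggers. That link is unproven, but you can explore it by following phospho-S6 and LC3-II in parallel wells.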